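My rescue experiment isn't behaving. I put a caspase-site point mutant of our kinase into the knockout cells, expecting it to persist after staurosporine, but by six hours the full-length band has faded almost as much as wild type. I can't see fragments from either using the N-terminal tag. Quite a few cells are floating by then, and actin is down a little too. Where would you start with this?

I'd start with the harvest and an earlier time course. With floating cells and falling actin, much of that loss could reflect cell death and translation shutdown, which would affect even an uncleavable kinase.

Collect both lines at 0, 1, 2, 3, 4 and 6 hours, pooling floaters (500 g, five minutes) with attached cells. Lyse in hot SDS buffer to recover insoluble protein, normalise to a total protein stain, and blot for PARP. Compare the constructs when PARP is first clearly cleaved, and lower the staurosporine dose if death is too abrupt.

Include a set pretreated for an hour with 20 µM Q-VD-OPh or 50 µM Z-VAD-FMK. If the kinase still fades with caspases blocked, suspect ordinary turnover or destabilisation by staurosporine, which binds many kinases. A cycloheximide chase tests turnover, and another trigger, such as ABT-737 plus an MCL1 inhibitor, avoids the drug effect.

If the mutant disappears early and the inhibitor saves it, suspect a second caspase site. Seeing no fragments doesn't exclude this, since a small or unstable tagged piece is easily missed. Try a C-terminal antibody, a gradient gel and a 0.2 µm membrane. If that's inconclusive, digest both immunoprecipitated proteins with recombinant caspase-3 and use the fragment sizes to choose the next aspartate to mutate.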